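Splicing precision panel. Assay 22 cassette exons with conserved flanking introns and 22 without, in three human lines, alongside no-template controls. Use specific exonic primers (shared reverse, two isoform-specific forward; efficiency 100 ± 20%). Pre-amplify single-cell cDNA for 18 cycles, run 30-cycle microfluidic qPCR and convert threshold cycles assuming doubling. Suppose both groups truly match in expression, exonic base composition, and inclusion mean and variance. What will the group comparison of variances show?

The efficiency tolerance is wide for a calculation that assumes doubling. A primer pair amplifying 1.8-fold per cycle yields roughly a seventh as much product as a perfect pair after 18 cycles. If the two isoform assays for an exon differ in efficiency, its apparent inclusion will shift, and because inclusion is bounded by zero and one, its apparent variance can change too.

To create a false group difference, though, these errors would have to track intron conservation. The primers bind exonic sequence in spliced cDNA, from which the introns that define the groups have been removed. Exonic base composition is matched, and both groups follow the same design and acceptance criteria, so there is no evident reason for either to receive poorer assays. Each pair's efficiency also stays much the same from cell to cell. Efficiency errors should therefore scatter the 22 exon estimates in each group in a similar way, and a comparison using exons as replicates already includes that scatter. Matched expression and mean inclusion give the groups similar molecular sampling noise as well.

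The comparison should show overlapping distributions of variance, with no systematic difference between conserved and non-conserved exons in any of the three lines. Individual exons will differ, and measured variances will include technical noise, but any gap between the group averages should be of the size expected by chance. The panel will correctly indicate similar splicing precision in the two groups.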